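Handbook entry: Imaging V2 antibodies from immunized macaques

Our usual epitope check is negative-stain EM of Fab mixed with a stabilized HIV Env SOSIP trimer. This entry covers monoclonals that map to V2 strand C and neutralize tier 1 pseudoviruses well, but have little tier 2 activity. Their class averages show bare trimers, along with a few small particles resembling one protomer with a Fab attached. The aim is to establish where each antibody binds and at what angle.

The change that matters most is to use a stabilized trimer lacking the N156 glycan. Fab-bound protomers do not prove that the antibody breaks trimers. It may need occluded-open Env, whose protomers rotate outward but remain assembled, with V1V2 still covering V3.

1. Compare neutralization with and without N156. This glycan stabilizes the apex, so greater potency without it, sometimes about 100-fold, is the cue to proceed. Canonical apex broadly neutralizing antibodies usually need N156 and are not candidates.

2. Reconstruct the Fab-protomer particles and superimpose them on closed and occluded-open models. Clashes with neighbors only in the closed model suggest why the trimers stayed bare.

3. Make an N156Q soluble trimer, keeping its other stabilizing changes so that it can loosen while staying assembled. Complexes can go from undetectable to readily visible.

4. Test PGT145 binding before purification, because some N156 mutants bind it poorly. PGT145 affinity and size exclusion suit CH505 N156Q with chimeric gp41, E64K and A316W, but may fail elsewhere. If binding is weak and your Env binds 2G12, consider 2G12 affinity and size exclusion.

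5. Confirm intact trimers by EM before adding Fab, since some N156 mutants form more non-native particles.

6. Start with 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes to preserve complexes, quench with Tris, concentrate and stain.

7. Compare the map with both models. The Fab-protomer reconstruction should fit with the same epitope and angle if it represents the same interaction.

8. Image the matched parent with Fab to test the glycan's contribution, and inspect the mutant alone for spontaneous opening. Bound structures cannot distinguish captured from induced opening.

The evidence is limited and low in resolution, and strain may also matter. If this fails, try another Env background and repeat steps 4 and 5.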